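Two brushes stroke a person's visible hand and a rubber one beside it. Both hands can seem to feel the touch and to belong to that person. Substituting a wrong-sided rubber hand reduces the belonging but leaves the touch high, so an averaged questionnaire may miss the change.

Frozen cartilage microtissues present a similar difficulty. Thawing them straight into serum-free medium can kill the surface cells, probably because osmotic pressure from proteins drops suddenly. Overall viability remains high, since most cells lie inside.

Each measurement mixes an affected component with a spared one.

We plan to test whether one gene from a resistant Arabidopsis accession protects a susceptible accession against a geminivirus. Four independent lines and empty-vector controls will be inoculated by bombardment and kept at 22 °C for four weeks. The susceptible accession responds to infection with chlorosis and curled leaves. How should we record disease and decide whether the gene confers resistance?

Disease here also has components, and merging them would pull a selective benefit toward zero.

| Role | Illusion | Cartilage | Plant |
|---|---|---|---|
| May change sharply | Ownership | Surface | Chlorosis |
| May change little | Touch | Interior | Curling |
| Hides the change | Mean rating | Total viability | Overall severity |

An overall score could therefore reject a real resistance gene. One gene can suppress chlorosis and reduce viral load tenfold or more while curling persists. The analogies can't tell you which symptom your gene will affect, so record both.

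- Score each from 1 (absent) to 5 (severe throughout), blind, against same-line mocks, at 10, 14 and 28 days.
- Compare ten plants per line with controls, using a Mann–Whitney test per symptom and correcting for multiple comparisons.
- Quantify viral DNA in young tissue by qPCR.
- Conclude resistance when independent lines reproducibly show less virus and at least one reduced symptom, even without donor-like health.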